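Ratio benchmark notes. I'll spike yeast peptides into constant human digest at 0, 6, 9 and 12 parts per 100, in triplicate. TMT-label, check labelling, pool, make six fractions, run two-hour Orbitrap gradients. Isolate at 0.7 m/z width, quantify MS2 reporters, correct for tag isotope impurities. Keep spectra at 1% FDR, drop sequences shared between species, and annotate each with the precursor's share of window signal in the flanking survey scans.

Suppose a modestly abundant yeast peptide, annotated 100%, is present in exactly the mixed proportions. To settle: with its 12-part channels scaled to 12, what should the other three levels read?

Let's start with what reaches the reporters. The yeast peptide contributes 0, 6, 9 and 12. Any human material fragmented alongside it contributes about equally to every channel, so we need to know whether a 100% annotation makes that contribution zero.

The score only says that no other peak was recorded in the window. An Orbitrap survey scan shares a limited ion population across the whole mass range and discards signals below its noise threshold. Many faint human peptides and their isotope peaks can sit under that threshold. When we isolate the window and accumulate ions for MS2, they all yield the same reporter masses, so individually invisible species add up to a measurable signal.

Is that enough to matter? Six fractions and a 0.7 m/z window help, and a very intense precursor might swamp the remainder. But ours is modest, and human material outweighs yeast at least eightfold. A background of roughly a tenth of the top channel is plausible, and isotope impurity correction won't remove it.

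Let's call that background fraction f. After scaling, a true level x reads x(1 − f) + 12f. With f at 0.1, we get 1.2, 6.6 and 9.3. With f at 0.2, we get 2.4, 7.2 and 9.6.

So we should expect readings compressed towards 12, roughly 1 to 2 for the zero level, 6.5 to 7 for the 6-part level and 9.3 to 9.5 for the 9-part level, despite the perfect purity score. The exact amount varies by spectrum, and our yeast-free channels measure it directly. If they read z, the other two should read 6 + z/2 and 9 + z/4, which lets us check that constant human background explains the distortion.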